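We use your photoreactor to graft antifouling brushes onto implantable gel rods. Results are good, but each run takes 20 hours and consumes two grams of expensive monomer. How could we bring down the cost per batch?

Start by cutting the solution volume per rod. A brush contains very little material, so nearly all of your two grams ends up unreacted or as free polymer. I would work in this order, changing one thing at a time.

1. Shrink the vessel while keeping the concentration the same. Try narrow tubes that transmit your lamp's wavelength, with 1 to 2 mm of clearance around the swollen rods. Going from 20 mL to 5 mL, for example, would use just half a gram. Alternatively, fit more rods into the present volume, spacing and rotating them for even light.
2. Find out when growth stops. Run sealed tubes for 2, 4, 8 and 20 hours and compare the coatings. If they level off by 8 hours, you could run twice a day.
3. Remove any initial delay. Slow starts usually come from oxygen or inhibitor, so sparge for at least 30 minutes, let the rods equilibrate in degassed liquid, and remove inhibitor if the monomer contains it. Also measure the light at the sample position, since lamps fade. More intensity may help, but can heat the gel and increase termination.
4. Try three quarters and half of the present concentration. This comes later because less monomer usually gives thinner brushes and slower growth. Thinner may be fine, as a smooth zwitterionic brush of about ten repeat units can be enough to limit fibrosis.

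If the initiator is bound to the rods and the spent solution stays thin, reuse is also worth testing. Check the remaining monomer by NMR, filter, top up and degas again. I would keep reused solution for development runs, because byproducts and contamination are hard to control for implants. If the solution turns viscous, free polymer is consuming your monomer, and binding the initiator to the rods may help. However, if your recipe includes sacrificial initiator in solution, keep its ratio to monomer, because it limits chain length. Without it, a zwitterionic brush can grow micrometres thick, roughen the gel and provoke more fibrosis than no coating.

Compare each change with your current rods by coverage staining, protein adsorption and roughness, since wetting alone can miss a patchy or overgrown brush. Ask for a bulk monomer quote too, as that saving needs no process change.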